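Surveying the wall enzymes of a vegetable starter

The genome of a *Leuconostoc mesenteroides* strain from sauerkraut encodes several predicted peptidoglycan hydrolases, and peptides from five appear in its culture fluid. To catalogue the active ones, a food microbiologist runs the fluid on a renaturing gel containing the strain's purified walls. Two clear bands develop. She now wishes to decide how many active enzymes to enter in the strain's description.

These walls are normally cross-linked, so they may hold together under weak digestion and hide active enzymes. Before counting, repeat the assay on autoclaved, exponential-phase cells of a less cross-linked mutant of this isolate, verified by muropeptide analysis. Borrowing another strain risks losing sensitivity. Prepare one gel with acid-stripped cells and another with unstripped cells, because polymer removal can either promote or prevent digestion. Support for weakened substrates comes from a single enterococcal enzyme, so include parental cells treated identically, and report the band count as provisional.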